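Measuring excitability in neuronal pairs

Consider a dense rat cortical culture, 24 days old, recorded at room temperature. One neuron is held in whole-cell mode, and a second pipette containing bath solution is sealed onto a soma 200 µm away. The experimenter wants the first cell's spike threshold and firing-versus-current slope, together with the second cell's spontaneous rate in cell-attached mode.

Let ten minutes pass after the most recent seal before collecting data from either neuron. Five is the minimum, and any further approach, successful or not, resets the count.

The reason is mechanical. Outflow and indentation raise calcium in the target, and the rise travels hundreds of micrometers, recruiting roughly a third of nearby neurons. For a few minutes these cells have thresholds a couple of millivolts lower and fire about a quarter more to injected current. Recording as soon as the seal stabilizes therefore overstates excitability. This happens even with a bath-filled pipette, and input resistance stays constant throughout.

Approach with the least pressure that keeps the tip clean, release it, seal and note the time. After the delay, which should match across conditions, log spontaneous spikes and then deliver current steps. Spikes from the waiting period are not a baseline.

Recovery is only roughly timed, and delaying for the sealed cell itself is a precaution. Confirm in pilot pairs that its rate, binned by minute, has leveled off.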